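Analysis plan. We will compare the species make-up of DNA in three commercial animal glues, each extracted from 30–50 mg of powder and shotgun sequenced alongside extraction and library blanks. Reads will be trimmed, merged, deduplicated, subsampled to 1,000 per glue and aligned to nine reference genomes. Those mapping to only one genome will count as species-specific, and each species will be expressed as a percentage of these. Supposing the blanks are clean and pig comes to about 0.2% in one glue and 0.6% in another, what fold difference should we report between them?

The obvious reading is that one glue contains three times the proportion of pig DNA found in the other, since 0.6% divided by 0.2% is three. Clean blanks would argue against laboratory contamination as the source.

However, these percentages rest on very few reads. Even if all 1,000 reads per glue were species-specific, they would represent two pig reads and six. The real denominators will be smaller, because some reads will not align and others will match several genomes, so the counts could be nearer one and three.

At these numbers, random sampling alone can produce the whole difference. In the best case, the 95% intervals are roughly 0.02–0.7% and 0.2–1.3%. If both glues truly contained 0.4% pig DNA, a split at least as uneven as two against six would arise about three times in ten. The interval for the ratio runs from roughly 0.5 to 30, so even the direction is unresolved. Clean blanks do nothing to reduce this uncertainty.

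We will therefore drop the 1,000-read subsampling for this comparison and use all deduplicated reads, since proportions can be compared at unequal depths. Around 20,000 species-specific reads per glue would give about 40 and 120 pig reads if these percentages held, narrowing the ratio to roughly two- to fourfold. If the libraries contain too few unique molecules for that, we will prepare more from further extracts. We will give raw counts, denominators and exact binomial intervals alongside every percentage.

From the 1,000-read data, we will report no fold difference. The supported statement is that a few reads were assigned to pig in both glues, and that their proportions cannot be distinguished at this depth.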